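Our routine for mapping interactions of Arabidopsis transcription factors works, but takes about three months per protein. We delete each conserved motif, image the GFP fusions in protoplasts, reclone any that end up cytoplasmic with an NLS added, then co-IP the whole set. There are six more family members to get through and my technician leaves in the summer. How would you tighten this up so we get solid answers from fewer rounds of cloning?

Put the NLS on every deletion from the start, and on wild type. That removes the recloning round and turns imaging into a check you run alongside the co-IP.

1. Build one GFP vector with an SV40 NLS, and test it with a protein you've already mapped, including a formerly cytoplasmic deletion, to confirm import and unchanged wild type binding.
2. Align the six against your mapped proteins and use AlphaFold to choose boundaries. Prioritize motifs that mattered before, since relatives often share binding sites.
3. Flag NLS-like motifs. The added NLS might replace them in binding, even from a distant site, so rescued deletions, including earlier ones, are inconclusive. For monopartite K(K/R)X(K/R) motifs, change only X, which matters least for import, to alanine and to a milder residue. Compare these with wild type, all without added NLS. A nuclear mutant that loses binding implicates the motif, while retained binding leaves it unresolved.
4. Make all the constructs in one batch by synthesis or Golden Gate, and sequence the whole plasmids. Include each best candidate region alone to test sufficiency.
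5. Image an aliquot of each protoplast transfection at about 16 hours and use the rest for co-IP, with wild type and NLS-GFP controls each time. Compare partner signal with recovered bait so unstable deletions aren't scored as nonbinders.

The added NLS hides motifs that control localization, so remake key mutants without it if that matters or they are going into plants. If co-IP becomes the bottleneck, screen by split luciferase and confirm only the informative mutants. Have your technician finish all the cloning first, because verified plasmids are easy to hand over.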